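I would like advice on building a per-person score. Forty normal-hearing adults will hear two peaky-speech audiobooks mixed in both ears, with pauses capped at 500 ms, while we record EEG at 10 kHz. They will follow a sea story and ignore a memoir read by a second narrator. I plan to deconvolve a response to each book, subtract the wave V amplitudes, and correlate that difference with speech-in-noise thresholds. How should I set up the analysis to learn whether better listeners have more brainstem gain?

Fix the score first, because two other things can pass for gain. Half-second pauses evoke cortical responses that depend on attention, and deconvolution smears them into a slow shift running through zero lag and under wave V. Your correlation could therefore reflect cortex. Stories can also give unequal responses without any attention, even from one narrator.

1. Play every passage twice, once followed and once ignored, in counterbalanced order.
2. Filter the continuous EEG causally at 30–2000 Hz, epoch it, and correct clock drift.
3. Locate silences over 490 ms in each book's own track. Set the EEG to zero during all of them, without deleting samples.
4. Deconvolve that one masked recording against each talker's modeled auditory nerve activity, and correct for the model's latency.
5. Check that attended and ignored baselines agree at negative lags. Then low-pass at 500 Hz with zero phase and take the 4–9 ms maximum.

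Expect no detectable average change in wave V, and assess a null with a Bayes factor. Correlate thresholds only with differences from masked EEG and matched passages.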